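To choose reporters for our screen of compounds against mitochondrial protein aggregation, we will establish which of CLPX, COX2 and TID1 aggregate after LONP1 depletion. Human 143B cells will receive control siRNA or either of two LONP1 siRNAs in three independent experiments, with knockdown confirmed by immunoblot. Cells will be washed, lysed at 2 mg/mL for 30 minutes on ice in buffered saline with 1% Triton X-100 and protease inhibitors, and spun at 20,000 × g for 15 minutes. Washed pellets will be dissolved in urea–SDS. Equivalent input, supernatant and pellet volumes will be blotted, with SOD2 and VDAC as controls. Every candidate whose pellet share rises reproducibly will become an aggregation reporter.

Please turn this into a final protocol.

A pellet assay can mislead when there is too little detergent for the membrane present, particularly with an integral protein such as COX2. Detergent is plentiful here, but could depletion make a protein harder to extract without turning it into a resistant aggregate? Such a change would repeat with both siRNAs and might leave the controls untouched. No calculation settles this. Limited experimental evidence suggests that much of the COX2 pelleting after LONP1 loss can be freed by sonicating in detergent, whereas CLPX and TID1 generally resist. A split lysate will show whether that holds in your hands.

Run the three siRNA experiments, confirm knockdown and lyse as proposed. After saving input, give half of each lysate eight 5-second sonication pulses on ice before centrifugation. Spin both portions cold at 20,000 × g for 15 minutes, wash the pellets and dissolve them in urea–SDS. Blot equivalent fractions, including SOD2 and VDAC, and compare pellet shares. A candidate becomes a reporter only if its reproducible rise persists after sonication. Release would exclude it from the screen, although it would not prove native folding.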